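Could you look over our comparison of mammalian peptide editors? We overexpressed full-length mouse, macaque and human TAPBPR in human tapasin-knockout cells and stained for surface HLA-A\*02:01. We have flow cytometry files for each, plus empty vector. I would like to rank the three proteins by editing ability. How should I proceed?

First fuse each luminal domain to the HLA-G transmembrane domain so it can reach the surface, then repeat the staining. With its native anchor and tail, even human TN6, a mutant unable to bind folded MHC-I, rescues, probably by chaperoning nascent chains. Your present ranking could reflect that activity.

Include human wild type and TN6 in both formats, scoring (variant − vector)/(wild type − vector). Proceed only if fused TN6 scores near zero. Other species may behave differently, so measure total and surface TAPBPR, and confirm rankings, including apparent failures, by peptide exchange with purified ectodomains.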